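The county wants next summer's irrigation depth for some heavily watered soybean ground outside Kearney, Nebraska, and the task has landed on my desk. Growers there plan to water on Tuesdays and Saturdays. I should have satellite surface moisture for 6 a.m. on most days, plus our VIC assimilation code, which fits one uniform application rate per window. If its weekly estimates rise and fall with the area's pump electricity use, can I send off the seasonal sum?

Matching ups and downs won't vouch for the sum. In this VIC setting, twice-weekly watering leaves wetter soil than an equal uniform supply, so our code would add about a third too much while tracking the weeks excellently. Since labs disagree on the effect, I'll simulate equal water both ways here. A run with a different total gives me moisture change per millimeter, and dividing the schedules' mean 6 a.m. moisture gap by that gives my error. Unless the county can live with it, I'll restrict every ensemble member to the actual Tuesday and Saturday hours.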